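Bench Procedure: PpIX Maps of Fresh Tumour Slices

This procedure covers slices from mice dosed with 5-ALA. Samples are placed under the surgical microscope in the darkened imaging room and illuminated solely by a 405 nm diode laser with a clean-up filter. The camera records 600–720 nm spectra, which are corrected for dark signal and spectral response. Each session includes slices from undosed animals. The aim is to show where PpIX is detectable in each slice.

The usual first choice is to fit PpIX and its photoproducts over a decreasing autofluorescence background, and that is appropriate here. It becomes unreliable when blue light is filtered from a white lamp, because leaked red light can reflect off the sample and make the background rise. Our cleaned-up laser supplies no such broadband light.

1. View the undosed spectra and confirm that their background falls across the window. This routine check verifies the assumption for the session.

2. Fit nonnegative PpIX and photoproduct amplitudes with the standard non-increasing background. Autofluorescence is the main background source, so no leakage term is needed.

3. Check that the residuals lack systematic structure, since a poor fit makes the error estimates unreliable.

4. Compute s²(AᵀA)⁻¹ from the residual variance s² and design matrix A, and find the 99.99% confidence half-width h of the PpIX amplitude a. Noise and blood content differ between pixels, so each needs its own bound.

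5. Draw the map with opacity max(0, 1 − h/a), or zero where a is zero, so that uncertain signals fade.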